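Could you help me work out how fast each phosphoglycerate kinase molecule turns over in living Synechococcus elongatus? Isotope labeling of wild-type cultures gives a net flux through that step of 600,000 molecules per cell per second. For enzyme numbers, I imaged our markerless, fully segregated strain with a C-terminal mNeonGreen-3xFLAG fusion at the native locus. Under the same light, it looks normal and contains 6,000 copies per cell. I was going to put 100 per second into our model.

Your working value should be nearer 50 per second. The flux belongs to wild-type cells, but the count belongs to tagged cells, which probably hold about half as much enzyme. This fusion tends to lower abundance in S. elongatus, even for Calvin cycle enzymes.

First, correct the denominator. Divide 6,000 by the tagged-to-wild-type abundance ratio, assumed for now to be 0.5. That gives 12,000 copies, and 600,000 / 12,000 is 50 per second.

Second, measure that ratio, since your answer scales directly with it and the default rests on little evidence. Grow about four cultures of each strain side by side and compare shared native peptides by whole-cell mass spectrometry. Normalize to the bulk proteome, because binding partners can decline too. Also blot for free fluorophore, which would inflate your count.

Third, until you have the ratio, run the model across a generous range around 50, including 100 in case nothing was lost. Do not assume the tagged strain carries the wild-type flux, since that may have changed as well.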